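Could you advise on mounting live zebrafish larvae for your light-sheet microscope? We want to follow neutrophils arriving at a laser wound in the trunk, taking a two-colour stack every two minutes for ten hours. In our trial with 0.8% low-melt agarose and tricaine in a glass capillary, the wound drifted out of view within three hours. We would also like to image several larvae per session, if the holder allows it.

We suggest mounting in FEP tubing, which has a refractive index close to water and supports the larva throughout imaging. The likeliest cause of your drift is the soft agarose column creeping once extruded from the capillary. Use cleaned, straightened tubing of about 0.8 mm inner diameter, draw the larva up in 0.8% low-melt agarose, and plug the bottom with 1.5 to 2% agarose. For fish at 2 dpf or younger, use 0.1 to 0.2% to allow growth, with the head resting near the plug. Check that your laser still wounds through the tube, or wound just before mounting.

The next possibility is fading anaesthesia, because tricaine diffuses out of the agarose. Put fresh, buffered tricaine at 160 to 200 mg/L in both the mount and the chamber. Thermal drift and growth also contribute, so stabilise the chamber at 28 °C beforehand and let the mount settle for 30 minutes before wounding.

Your trial movie may tell these apart. If specks in the agarose move with the fish, the mount is slipping or settling. Sudden jumps suggest twitching, while landmarks slowly separating indicate growth. Allow 50 to 100 µm of spare depth at each end of the stack and register afterwards, for example with Correct 3D Drift in Fiji. Register on a stable tissue signal, since moving neutrophils can mislead the algorithm. If drift persists, use lower zoom or automated position correction, where available.

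Multiple larvae are feasible if your model has multiposition acquisition and enough stage travel. Start with three in one tube, separated by agarose, and save a position and angle for each. A stack of 100 planes in two sequential colours at 30 ms takes at least six seconds, so three should fit comfortably into two minutes, including moves. Record each wounding time, check circulation at the end, and clear disk space first, as full 4-megapixel frames would produce about 500 GB per larva.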